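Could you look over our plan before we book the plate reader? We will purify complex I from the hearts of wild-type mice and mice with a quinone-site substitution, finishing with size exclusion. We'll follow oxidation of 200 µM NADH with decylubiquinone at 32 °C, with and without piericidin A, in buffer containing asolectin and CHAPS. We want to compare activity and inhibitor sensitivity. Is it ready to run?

Many would worry that purification strips away lipids the enzyme needs, but your asolectin provides for that.

More interesting is that you credit all the substrate consumed to one enzyme. That exaggerates its activity whenever a second catalyst in the sample uses the same substrate. In the yeast Yarrowia, the alternative NADH dehydrogenase NDH2 can follow complex I through affinity and size-exclusion columns, making dead mutants look active and piericidin-resistant. There you would need deamino-NADH, which NDH2 essentially ignores.

However, the source has to make NDH2 before it can contaminate anything, and mammals don't. Your enzyme comes from mice, so NADH is a suitable donor. Run the assay as written, fit the linear decline in absorbance, and compare the two genotypes with and without piericidin.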